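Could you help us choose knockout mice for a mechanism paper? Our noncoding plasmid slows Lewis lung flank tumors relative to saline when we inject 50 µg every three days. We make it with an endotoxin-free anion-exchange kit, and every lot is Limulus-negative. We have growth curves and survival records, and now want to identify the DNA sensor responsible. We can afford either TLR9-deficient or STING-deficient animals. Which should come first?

Curves like yours can arise when a bacterial immunostimulant co-purifies with plasmid and goes undetected by the Limulus assay. A knockout could then reveal how mice respond to an impurity. Establish that the DNA is responsible before ordering either strain.

First, reserve part of one lot. Dilute the remainder in TE to 0.8 mg/ml and make it 0.3 M in sodium acetate, pH 5.2, keeping all reagents endotoxin-free. Add 0.03 volumes of TE-equilibrated Triton X-114 and vortex. Incubate on ice for 15 minutes and at 37°C for ten, then spin for two minutes at 400 × g without refrigeration. Re-extract the upper phase twice. Recover the DNA with isopropanol, wash with 70% ethanol, and redissolve.

Next, give wild-type mice PBS, reserved plasmid, or extracted plasmid, with DNA dose and supercoiled content matched. Rely on tumor growth, since survival can hide the difference. This check matters because the evidence is sparse and the contaminant has not been identified.

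If extraction removes the delay, your phenotype probably came from the preparation. Activity that survives justifies knockouts, starting with TLR9 if you suspect CpG.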